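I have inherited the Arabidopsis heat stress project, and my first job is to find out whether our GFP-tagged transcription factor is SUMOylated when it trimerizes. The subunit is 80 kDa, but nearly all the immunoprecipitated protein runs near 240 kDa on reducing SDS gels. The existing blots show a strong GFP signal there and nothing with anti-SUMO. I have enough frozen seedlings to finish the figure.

I can't call that trimer unmodified yet. If it survives SDS, it may keep SUMO buried on the membrane while GFP stays accessible. I need to take it apart and probe the released subunits.

I'll immunoprecipitate with NEM and split the beads equally, preparing one portion as before. The rest get prolonged incubation in reducing 2× SDS loading buffer, with 5, 15, 30 and 60 minutes at 95°C as first guesses. If the protein fragments or aggregates, I'll go cooler and longer. I want the mildest treatment that moves nearly all the GFP signal to 80 kDa. The monomer has to grow, or I may just be losing protein.

Then I'll probe reference and treated lanes for GFP and SUMO. One SUMO should give a band near 95–100 kDa with both antibodies, strengthening as the trimer disappears and sensitive to SUMO protease. Evidence for masking is thin, so this comparison must decide it for my protein. A blank counts only if dissociation worked and a SUMO-positive control shows up.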